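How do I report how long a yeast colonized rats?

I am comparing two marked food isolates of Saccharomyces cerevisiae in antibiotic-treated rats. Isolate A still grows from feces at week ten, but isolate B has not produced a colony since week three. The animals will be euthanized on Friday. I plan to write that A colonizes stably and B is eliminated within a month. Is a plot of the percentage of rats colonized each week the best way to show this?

Label that plot "percentage shedding detectably," because it cannot show that B was eliminated. Gut bacteria can go unseen in feces for a couple of months while remaining inside at ten or more times the fecal detection limit. The evidence is slim and may not extend to yeast, but Friday gives you a chance to check.

Take a last fecal sample from every rat, including all of group B. Then collect the contents of the proximal small intestine, ileum, cecum and colon separately, avoiding carryover. Weigh each sample, homogenize it and plate dilutions on your usual selective agar.

Multiply colonies by dilution factor and suspension volume, then divide by plated volume times sample mass to get CFU/g. The same calculation with one colony gives that sample's limit.

Compare the isolates' loads and positive fractions within each segment, since B might survive in only one region. Pair these counts with each rat's final feces and confirm colony identity wherever they disagree. Confirmed growth from gut contents alone means carriage without detectable shedding. If nothing grows, write that B was undetected at those sites and limits.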